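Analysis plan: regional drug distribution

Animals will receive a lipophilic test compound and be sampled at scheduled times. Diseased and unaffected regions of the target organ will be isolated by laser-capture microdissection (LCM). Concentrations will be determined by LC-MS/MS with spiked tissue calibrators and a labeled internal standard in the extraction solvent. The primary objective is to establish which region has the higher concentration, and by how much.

The natural first analysis is a paired comparison of raw LCM values. We will not rely on it, because handling losses and incomplete extraction can differ enough between tissues to invert the result. Standards introduced at extraction are blind to both.

At every necropsy, we will therefore reserve part of each hand-dissectable tissue, trimmed of its neighbors, for conventional homogenization. Stability will be tested per matrix, and time at room temperature minimized.

Each tissue will receive its own recovery factor, defined as the geometric mean of within-animal LCM-to-homogenate ratios. LCM values will be divided by that factor before regions are compared, and intervals will come from bootstrapping animals through the entire calculation. Where the methods agree, no scaling will be applied.

Regions too small to homogenize will take the most similar tissue's factor, as a stated assumption with a sensitivity analysis. Plots by tissue and time will check for residual disagreement. The report will flag scaled values and anatomical mismatch between sample types. If recovery evidence is unavailable, the ranking will be reported as undetermined.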